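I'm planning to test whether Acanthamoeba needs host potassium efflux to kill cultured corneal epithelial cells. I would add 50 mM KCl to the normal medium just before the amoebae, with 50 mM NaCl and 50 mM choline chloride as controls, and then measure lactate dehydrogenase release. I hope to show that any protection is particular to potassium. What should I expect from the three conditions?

Be prepared for all three to protect. When Entamoeba histolytica kills cultured human cells, both control salts protect, for unknown reasons. At 50 mM, NaCl can nearly match KCl despite being about threefold less potent, because both are near their maximum effect. With Acanthamoeba this is a risk to check, and your single dose could hide real selectivity.

Run each salt at 12.5 and 50 mM beside amoebae with no added salt, which define 100% killing. Include salt-matched wells without amoebae and with detergent to catch toxicity and assay interference.

If only KCl protects, one dose will do from then on. If nothing protects, try higher potassium by isotonic substitution before abandoning efflux.

If either control protects, titrate all three from a few millimolar to 50 mM. Add a potassium sulfate series at half the KCl molarity, plotted as potassium concentration. Check the fits, then compare half-inhibitory concentrations and their confidence intervals. Call the protection selective only if the potassium salts agree and the controls need clearly higher doses.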